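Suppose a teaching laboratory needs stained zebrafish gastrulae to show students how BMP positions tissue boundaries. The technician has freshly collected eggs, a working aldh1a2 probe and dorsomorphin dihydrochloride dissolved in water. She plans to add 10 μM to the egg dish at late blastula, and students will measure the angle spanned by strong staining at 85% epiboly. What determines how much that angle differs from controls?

Dechorionate both groups before dosing, for the following reason. The angle widens as BMP activity falls, and that fall depends on the drug reaching the cells. Anything restricting access therefore shrinks the difference, even with 10 μM in the dish. Chorions probably do this, since intact embryos reportedly dorsalize much less, although the mechanism is untested. So apply 0.5 mg/mL pronase at three hours until chorions start collapsing, wash three times, and dose on agarose at sphere stage. Expect moderate widening, and check the reasoning against intact siblings given drug or water.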